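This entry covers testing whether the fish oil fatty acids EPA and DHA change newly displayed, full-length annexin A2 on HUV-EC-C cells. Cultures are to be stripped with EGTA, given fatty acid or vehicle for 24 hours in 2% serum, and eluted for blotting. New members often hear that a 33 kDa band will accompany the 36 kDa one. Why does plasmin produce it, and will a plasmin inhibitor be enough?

That band holds similar fragments from two protease activities. Inhibitor sensitivity points to plasmin for one, without proving it. The other is chymostatin-sensitive and might originate in serum.

1. Add 30 µM chymostatin and 0.66 µM α2-antiplasmin to every culture throughout recovery, because either alone leaves cleaved protein.
2. Blot eluates beside lysate with a C-terminal antibody to confirm the expected, nearly complete preservation at 36 kDa.
3. Blot the medium too, because the pair increases release and one fragment there.
4. Compare fatty acid with vehicle under this treatment only if eluates are clean and altered release does not confound the difference.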